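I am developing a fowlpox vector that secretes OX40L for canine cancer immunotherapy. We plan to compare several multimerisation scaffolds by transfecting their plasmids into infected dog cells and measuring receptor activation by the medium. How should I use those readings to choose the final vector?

Turn both your winner and one structurally different runner-up into viruses before choosing. Plasmid rankings can reverse: with Copenhagen vaccinia in HeLa cells, SP-D–CD40L fusions bearing the 12-repeat collagen segment screen best, yet yield less protein as recombinants and lose to a collagen-free linker design. In your system that is a risk to test, with no scaffold presumed superior. Infect identically plated dog cells at equal doses, harvest together, and compare the media by activity assay and immunoblot. Develop the recombinant that supplies more activity.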